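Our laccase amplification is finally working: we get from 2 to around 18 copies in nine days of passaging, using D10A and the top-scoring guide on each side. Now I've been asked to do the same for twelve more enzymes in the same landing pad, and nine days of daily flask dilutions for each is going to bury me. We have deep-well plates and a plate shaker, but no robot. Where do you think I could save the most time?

I'd save the most by running all twelve together in deep-well plates and diluting with a multichannel pipette. Since the landing pad is the same, one guide pair should serve for everything, provided the guides target the flanks and have no matches in the new genes. Daily passaging then takes about fifteen minutes.

While you build the strains, try for a faster pair on laccase. Software scores predict expansion poorly, and a strong nick with a moderate partner can add copies two or more times as fast as two strong ones. Measure copies gained per generation over three days for each current guide and a few alternatives alone. Then test the strongest with opposite-flank partners, starting at a third to half of its rate. The benefit varies, so switch only if one beats your current pair.

Use three independent transformants per enzyme, with your laccase starter as a positive control and a few blank wells. Start with 500 µL in 2 mL square wells under a breathable seal, at 30 °C and about 800 to 1,000 rpm on a 3 mm orbit. Keep your current medium, selection and induction, and fill a week's plates in advance, adding any inducer on the day. Yeast settle quickly, so mix before transferring.

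Next, try fewer transfers. Expansion depends on replication, so generations matter more than days. A 1:1,000 dilution every two days gives about ten generations per transfer, although it may lengthen the run if your flasks currently manage more than five a day. I'd keep your usual schedule on the main plate and test this on a duplicate, using it mainly for weekends.

You may also be able to stop earlier. Freeze samples in 15% glycerol every three days and compare enzyme activity, because secretion often plateaus before copy number does. One qPCR assay against a shared part of the repeat, normalized to ACT1, will cover all twelve. If the day-six pools are close to your target, screening eight colonies from each may find what you need without further passaging.

Expect longer or burdensome genes to lag, and continue only those. If their expression is inducible, keep it off during expansion. Should the laccase control itself lag, suspect aeration and reduce the volume or move to 24-well blocks with 2 mL each. Finish by streaking without induction, losing the nickase plasmid and rechecking copy number in the clones you keep.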